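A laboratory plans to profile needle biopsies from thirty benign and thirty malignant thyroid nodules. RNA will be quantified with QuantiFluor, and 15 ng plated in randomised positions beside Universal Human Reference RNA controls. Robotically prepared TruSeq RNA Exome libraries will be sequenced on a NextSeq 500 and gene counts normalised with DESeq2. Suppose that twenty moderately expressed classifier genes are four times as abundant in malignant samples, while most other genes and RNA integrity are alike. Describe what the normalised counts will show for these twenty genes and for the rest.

The twenty classifier genes will have normalised counts about four times as high in malignant samples as in benign ones, giving log2 fold changes near 2. Most other genes will have similar counts in both groups, with log2 fold changes scattered around zero and the widest scatter among weakly expressed genes.

DESeq2 calculates each sample's size factor from the median ratio of its counts to a reference across thousands of genes. Twenty changed genes barely move that median, and because they are only moderately expressed, they take too few reads to depress the others appreciably. Capture efficiency varies between genes but cancels when each gene is compared with itself across groups.

One might wonder whether errors in quantitation or pipetting could distort the comparison. A well receiving, say, 12 or 18 ng instead of 15 ng gets less or more of every transcript in the same proportions, and any resulting difference in depth is removed by the size factor. Input would have to fall far enough for moderately expressed transcripts to be poorly sampled, which ordinary errors of this size will not cause. Randomised positions also keep dispensing errors from lining up with diagnosis, and thirty samples per group average out the remaining noise.

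A classifier gene averaging 250 normalised counts in benign nodules should therefore average roughly 1,000 in malignant ones, while an unchanged gene at 250 stays near 250.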